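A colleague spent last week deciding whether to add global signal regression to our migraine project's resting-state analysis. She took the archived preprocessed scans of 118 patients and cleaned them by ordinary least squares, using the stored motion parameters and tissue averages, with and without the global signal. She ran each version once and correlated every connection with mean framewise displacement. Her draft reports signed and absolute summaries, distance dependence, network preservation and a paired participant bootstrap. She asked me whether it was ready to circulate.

My review began with whether processing the same scans again could change her answer. That is a real concern when cleaning includes ICA-AROMA, whose random initialization alters what gets removed, and especially when DiCER then works on the altered residuals. A cohort of this size does not cancel that variation. For such a pipeline, I would request about ten differently seeded repetitions of everything from the ICA onward, with their mean and range.

Her cleaning, however, is a least squares fit of stored regressors to archived images. Nothing in it depends on a random start, so ten repetitions would produce ten copies of the same table. Running each version once was correct.

The remaining uncertainty concerns which patients happened to be recruited, and her bootstrap addresses it by resampling the same people for both versions. Her absolute summary guards against opposite signs cancelling, while the distance and network checks cover costs that a low average could hide. I told her to circulate the draft as it stands.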